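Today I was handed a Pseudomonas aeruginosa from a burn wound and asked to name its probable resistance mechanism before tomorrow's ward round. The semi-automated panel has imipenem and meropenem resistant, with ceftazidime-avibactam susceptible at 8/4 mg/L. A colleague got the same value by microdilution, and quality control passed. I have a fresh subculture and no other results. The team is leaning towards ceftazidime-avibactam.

I am tempted to cross off class B, but I can't. Both tests may be short of zinc, so a functioning VIM could slip through twice. Very roughly, up to one Pseudomonas carrier in ten looks susceptible, depending on the collection. I'll run a lateral flow assay covering VIM, IMP and NDM before they start the drug. If it is positive, I'll warn them that the MIC is unreliable. I'll then compare meropenem inactivation with and without EDTA, because I need evidence of a working enzyme before choosing zinc over a defective gene as the explanation.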